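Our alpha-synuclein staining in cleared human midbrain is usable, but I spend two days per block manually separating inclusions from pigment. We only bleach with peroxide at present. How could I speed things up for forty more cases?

I'd add an autofluorescence channel and let a trained classifier do the separation. Your staining already works, so pilot any change in chemistry before committing forty cases.

For unstained blocks, the change worth trying is copper sulfate between the bleach and the antibodies, since peroxide alone often leaves lipofuscin bright. Use 10 mM in 50 mM ammonium acetate, pH 5, for three hours in darkness, then two one-hour PBS washes and one overnight. In solvent-cleared paraffin blocks, the suppression lasts through weeks of processing. Results vary between labs and neuromelanin may not respond, so compare treated and untreated pieces at identical settings, checking that pigment dims while labeling holds. Settle this before training the classifier.

Keep synuclein in the far red and acquire an unstained channel at 488 or 561 nm excitation. Lipofuscin is bright in both, while true inclusions are bright mainly in the synuclein channel. Neuromelanin absorbs light and normally looks dark, although it can become fluorescent after peroxide, in which case the extra channel helps there too. A block or slice without primary antibody will show how your pigment behaves.

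Try a simple ratio first. Segment candidates in the synuclein channel, measure each in both channels, and plot one intensity against the other. If you get two clouds, a cutoff may be all you need. Otherwise, train an object classifier in ilastik, or a pixel classifier in Labkit, using intensity, size and texture. If the chemistry stays the same, your manually sorted blocks provide ready-made labels, particularly if you can reimage them with the extra channel. Avoid simply deleting everything that overlaps pigment, because Lewy bodies often sit within pigmented neurons.

Train on crops from four or five cases spanning age, fixation time and pathology load, and check against manual counts from cases the classifier hasn't seen. Then freeze the settings, run the batch overnight, and review only the uncertain objects plus a small random sample, blind to diagnosis. Check errors in controls and disease cases separately, since pigment loss differs between them. Expect several days of setup, after which review could plausibly take an hour or two per block.

If the pigment still overwhelms the classifier, pilot a few days of cold LED photobleaching before staining on spare tissue. I'd avoid adding copper sulfate or Sudan Black after staining, as they can dim the label and cost you fine Lewy neurites. And if you only need burden per region, systematic random sampling of subvolumes would cut the manual work straight away.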